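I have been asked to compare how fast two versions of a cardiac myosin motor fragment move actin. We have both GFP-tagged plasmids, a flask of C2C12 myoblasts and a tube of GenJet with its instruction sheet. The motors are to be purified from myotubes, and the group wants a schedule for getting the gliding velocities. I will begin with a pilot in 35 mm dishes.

The velocities depend on having protein, so I first need good myotubes. The sheet's suspension transfection impairs differentiation and gives little expression, so I will leave the myoblasts attached and transfect at about 95% confluence. For each dish, I will let 2 µg DNA and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes, then drip this onto cells covered by another 200 µL. After 20 minutes at 37°C, I will add 2 mL growth medium. About 3.5 hours later, I will rinse and switch to differentiation medium.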